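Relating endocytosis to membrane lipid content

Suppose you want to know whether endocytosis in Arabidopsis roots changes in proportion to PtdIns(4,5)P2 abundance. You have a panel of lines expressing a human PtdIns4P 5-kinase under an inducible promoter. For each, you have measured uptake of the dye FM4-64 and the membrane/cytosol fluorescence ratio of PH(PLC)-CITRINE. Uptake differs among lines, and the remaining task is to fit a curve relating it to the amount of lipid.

The curve depends above all on its horizontal axis, and the fluorescence ratio cannot supply that axis. PH(PLC) may remain cytosolic in roots through a massive increase in PtdIns(4,5)P2. Strong accumulators would then be plotted near zero, hiding or distorting any relationship. The reason is unsettled: endogenous proteins may outcompete the sensor, or the lipid may turn over too quickly. Neither abundant free sensor nor recruitment under salt stress shows that it detects the kinase's product.

Build the axis from lipid measurements instead.

1. Include every line and the parent, with and without inducer. Prepare at least three replicates of three seedlings, about six days old.
2. Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours, matching the induction to that used for dye uptake. Extract lipids, run thin-layer chromatography, and quantify by phosphorimaging. Phosphoinositide mass spectrometry is an alternative.
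3. Divide the PtdInsP2 and PtdInsP signals by total labeled phospholipid. Calculate induced/mock fold changes for each fraction and for PtdInsP2/PtdInsP.
4. Count a line as an accumulator if its mock levels resemble the parent's and both PtdInsP2 and the ratio rise reproducibly beyond the parent's response. Twofold is an unvalidated starting threshold, to be adjusted to replicate scatter.
5. Vary inducer dose and duration, confirming that product rises as substrate falls. Use the shortest adequate induction, since root defects can emerge within 12 hours.
6. For support, introduce PH(FAPP1) in a separate color and look for a lower membrane/cytosol ratio. This indicates PtdIns4P consumption but is not calibrated for ranking.
7. Plot uptake against the measured PtdInsP2 change under the same conditions.

Interpret the curve cautiously. Standard chromatography does not separate isomers, whole seedlings dilute root-specific changes, and altered uptake could also reflect the loss of PtdIns4P.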